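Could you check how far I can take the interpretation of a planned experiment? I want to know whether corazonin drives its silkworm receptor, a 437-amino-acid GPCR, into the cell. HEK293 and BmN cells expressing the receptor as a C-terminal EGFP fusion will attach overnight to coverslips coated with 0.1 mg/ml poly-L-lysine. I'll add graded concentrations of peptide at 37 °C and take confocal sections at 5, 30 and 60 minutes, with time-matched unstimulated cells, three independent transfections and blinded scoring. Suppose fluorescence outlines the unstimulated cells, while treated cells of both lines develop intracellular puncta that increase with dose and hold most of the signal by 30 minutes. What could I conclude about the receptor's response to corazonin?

A C-terminal EGFP travels with the receptor, so a confocal section shows where the receptor is. Receptor in the plasma membrane appears as an outline around the cell. After activation, many GPCRs are phosphorylated, bind arrestin and enter endosomes over minutes to tens of minutes, which replaces that outline with intracellular puncta.

EGFP adds about 27 kDa to the tail that the trafficking machinery uses, so it is reasonable to ask whether the fusion still behaves as a receptor. If the tag prevented folding or surface delivery, unstimulated cells would show a reticular or perinuclear pattern. If it prevented the response to peptide, the outline would persist after treatment. Your supposed result shows neither failure, because the fusion reaches the surface, stays there without peptide and moves inward according to dose. The tag might shift the exact rate, but it is not a plausible source of a corazonin-dependent response, so it does not change the answer.

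The time-matched cells account for the coating, incubation and any constitutive uptake. Newly made receptor cannot reasonably explain the puncta either, since 30 minutes is too short to synthesise and mature enough EGFP to outweigh the existing surface pool. Independent transfections and blinded scoring guard against a chance result or selective choice of cells.

You could conclude that corazonin drives rapid, concentration-dependent internalisation of its receptor, with most of the tagged receptor moving from the surface into intracellular vesicles by 30 minutes at effective doses. Seeing this in both HEK293 and BmN cells shows that, under your conditions, the response occurs in cells of the receptor's own species as well as in a mammalian host.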